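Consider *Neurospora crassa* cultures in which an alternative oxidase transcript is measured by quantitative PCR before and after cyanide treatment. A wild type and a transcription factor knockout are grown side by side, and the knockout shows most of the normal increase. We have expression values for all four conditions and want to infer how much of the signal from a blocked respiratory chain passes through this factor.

Let blockade contribute R to induction, and any other cyanide action contribute S. Assume they add, and that the knockout keeps a fraction f of R. Dividing the knockout's linear increase by the wild type's gives (fR + S)/(R + S). This approaches one whenever S dominates, even if f is zero.

To estimate f, repeat with selective inhibitors such as antimycin A and myxothiazol, for which S should be small. To detect S, treat cells lacking functional Complex IV with cyanide. Any rise above their own baseline reveals another route.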